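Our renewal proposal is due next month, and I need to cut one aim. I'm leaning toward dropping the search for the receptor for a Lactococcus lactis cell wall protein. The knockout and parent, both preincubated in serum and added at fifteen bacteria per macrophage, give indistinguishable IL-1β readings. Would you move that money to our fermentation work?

Most people would repeat the ELISA and then cut the aim, but greater ingestion of the knockout could hide weaker stimulation every time. Before deciding, measure IL-1β and intracellular bacteria for both strains, with and without serum, plating cell lysates after killing external bacteria. Counts alone won't settle it, because release may not require ingestion and serum coating can suppress it. Titrate the inocula and compare at matched intracellular loads within each serum condition. A knockout deficit there supports keeping the aim. Without one, this assay offers the aim no support.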